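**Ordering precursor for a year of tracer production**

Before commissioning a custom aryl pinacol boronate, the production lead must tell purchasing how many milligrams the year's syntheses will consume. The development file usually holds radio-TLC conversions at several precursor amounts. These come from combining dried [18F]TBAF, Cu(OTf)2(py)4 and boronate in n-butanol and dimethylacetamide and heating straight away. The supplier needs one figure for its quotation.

1. Remeasure before ordering, because mixing everything together can halve low-loading conversion and inflate demand.
2. Stir the dried fluoride, dissolved in n-butanol, with only the copper solution for five minutes at room temperature. This may let a copper–fluoride complex form.
3. Add boronate last, equimolar with copper, and heat at 110 °C for 10–15 minutes.
4. Compare replicates against the old order, since evidence across substrates is thin.
5. Keeping the pre-stir, reduce both reagents to the lowest loading that meets your target. Order µmol × molecular weight / 1000 milligrams per synthesis, plus a reserve.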